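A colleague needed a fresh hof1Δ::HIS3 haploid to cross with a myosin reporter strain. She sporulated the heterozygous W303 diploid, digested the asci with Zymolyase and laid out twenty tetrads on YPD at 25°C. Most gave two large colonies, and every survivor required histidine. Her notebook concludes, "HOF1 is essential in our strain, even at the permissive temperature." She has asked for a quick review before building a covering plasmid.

The missing His+ colonies show that the mutant died on these plates, but they do not establish that the gene is essential. Whether 25°C is permissive depends on what the cells are growing on. At that temperature YPD is lethal to W303 hof1Δ spores, while synthetic glucose medium supports most of them.

Before cloning anything, she should dissect more asci onto synthetic complete agar. It must contain histidine along with all the other supplements, so that wild-type sisters grow as controls. After around four to seven days at 25°C, she should score the marker and divide the His+ count by the His− count. A ratio approaching one means good recovery. If it stays low, she should compare both media at 25°C and a lower temperature, using a single sporulation.

Her planned cross also needs changing, because mating on YPD would harm the recovered cells. Crosses, patches and freezer cultures all belong on synthetic medium at 25°C. She should quickly freeze several independent small segregants, as unusually large ones may be suppressed. This advice rests on one gene in one background, so strains that already recover well can stay on YPD.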